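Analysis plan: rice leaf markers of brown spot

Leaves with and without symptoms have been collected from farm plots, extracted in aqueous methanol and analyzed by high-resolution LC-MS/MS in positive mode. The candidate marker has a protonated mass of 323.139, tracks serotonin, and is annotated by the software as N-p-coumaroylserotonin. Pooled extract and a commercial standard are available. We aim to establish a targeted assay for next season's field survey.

Transitions will be chosen from the leaf feature's own acyl fragment. An ion at 147.044 will support coumaroyl, whereas 131.049 in its place will indicate cinnamoyl, with the extra oxygen on the amine. Mass, spectral resemblance and correlation with serotonin cannot decide this, because a cinnamoyl isomer in beer from infected malt can satisfy all three. Whether rice contains that isomer needs checking. We will therefore spike the pool with standard and reject the annotation if it gives a separate peak with a different acyl ion. In that event, we will tune on leaf extract.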